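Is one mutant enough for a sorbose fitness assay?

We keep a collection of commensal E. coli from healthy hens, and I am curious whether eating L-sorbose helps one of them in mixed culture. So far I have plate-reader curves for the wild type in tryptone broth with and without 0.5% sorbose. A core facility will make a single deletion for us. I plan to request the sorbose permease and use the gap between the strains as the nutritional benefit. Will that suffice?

One can suffice, but ask for sorE, the sorbose-1-phosphate reductase gene. Sugar permeases of this kind share substrates, so a permease mutant may go on feeding and shrink your gap. Losing the reductase should stop metabolism whichever permease brings sorbose in. The evidence is narrow, so confirm that sorbose alone supports the wild type but leaves washed mutant cells at no-carbon levels for three days.

Then repeat your broth curves with the mutant. If adding sorbose reproducibly reduces the area under its curve, report that inhibition separately, because it widens the gap beyond the nutritional benefit.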